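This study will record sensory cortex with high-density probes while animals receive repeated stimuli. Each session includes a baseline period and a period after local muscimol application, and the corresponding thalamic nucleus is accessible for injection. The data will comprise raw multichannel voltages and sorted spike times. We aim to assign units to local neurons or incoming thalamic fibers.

We will not require unchanged firing, because cortical muscimol can remove roughly 80% of thalamic axons' spikes. For stable units, we will compare post-drug/baseline rate ratios with those of nearly silent cortical neighbors. Putative axons must show both residual firing and a widespread second peak lasting over 1 ms in their averaged multichannel waveform. Small clusters will remain eligible, and discordant units will stay unclassified. Since evidence across laboratories is inconsistent, we will verify assignments in our preparation by silencing the thalamus, which should eliminate the remaining activity.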